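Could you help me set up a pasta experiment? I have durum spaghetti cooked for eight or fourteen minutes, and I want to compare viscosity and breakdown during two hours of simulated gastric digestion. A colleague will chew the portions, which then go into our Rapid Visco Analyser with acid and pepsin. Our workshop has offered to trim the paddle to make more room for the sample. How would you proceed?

Leave the paddle whole. Chewed pasta may clump and be towed around the smooth cup, and extra room would probably worsen that. Ask the workshop instead for three plastic baffles, each 1 × 1 × 50 mm, running vertically down the wall 120° apart. The gap shrinks to around 1 mm, and the clump meets something stationary.

Read comparative viscosity from the baseline. Keep the momentary spikes, which probably come from trapped pieces, and note when they stop as a rough guide to breakdown. Pasta is untested here, so first watch a run for jamming or a circling clump.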